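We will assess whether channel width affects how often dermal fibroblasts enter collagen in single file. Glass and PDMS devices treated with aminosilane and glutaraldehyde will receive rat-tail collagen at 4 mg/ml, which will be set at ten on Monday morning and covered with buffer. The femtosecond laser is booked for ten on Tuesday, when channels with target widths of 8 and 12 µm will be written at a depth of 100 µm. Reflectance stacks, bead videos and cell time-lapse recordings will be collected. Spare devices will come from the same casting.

The usual approach is to calibrate, write, verify and seed, and its weakness is that it assumes any set gel can hold a lumen. That assumption fails straight after thermal gelation, when channels close as the laser's cavitation bubbles collapse. Here the collagen sets on Monday and stays under buffer until Tuesday, so it already has the roughly 24 hours of ageing that suits this preparation. We will proceed as scheduled, with no added delay or gel-age series.

1. We will calibrate in a spare device at 100 µm depth, beginning with 800 nm light at 1.2–1.4 W through a 40×, 0.8 NA water objective. With the optics fixed, we will vary the ratio of power to scan speed to find the cavitation threshold and settings for both widths.

2. Both widths will be written in every device, with their positions randomised.

3. Measurement will begin once the bubbles have disappeared, allowing up to two hours. Confocal reflectance cross-sections will supply the actual width of each channel.

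4. Continuity will be tested with fluorescent beads of about 0.5 µm while the devices are still free of cells, which would otherwise obstruct flow. We will report the fraction of channels passing beads at each width and restrict the entry analysis to those channels.

5. Fibroblasts will be seeded at one density and recorded for the same duration in all devices. Each channel will be scored as empty, entered in single file, or entered by cells abreast.

6. For each device and width, we will divide the number of single-file channels by the number of perfusable channels. We will report the mean within-device difference between widths with a 95% confidence interval, treating the device as the replicate.

Wider channels are expected to connect more readily and to admit more cells side by side. Such differences can be read in the ordinary way, as effects of the channel size written.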